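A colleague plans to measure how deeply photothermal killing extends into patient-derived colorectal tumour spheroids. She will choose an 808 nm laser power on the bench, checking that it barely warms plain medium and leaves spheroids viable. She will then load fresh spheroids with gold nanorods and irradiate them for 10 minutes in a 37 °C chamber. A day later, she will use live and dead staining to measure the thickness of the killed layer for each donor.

A depth reported straight from this plan could count cells killed by the laser alone, overstating how far the nanorods act. The weak step is selecting the power at one temperature and using it at another. Some cultures of mouse glioma and melanoma are injured at 37 °C, without particles, by power that leaves them viable at room temperature. Her thermometer check offers no protection, since that injury occurs at settings that warm medium on the bench by about 2 °C or less.

The effect has not been established in human spheroids, but she can readily look for it. She should place rod-free spheroids from each donor in the treatment chamber, matching their size, vessel and medium volume to the main experiment. Separate groups should receive a range of powers for 10 minutes. At 24 hours, she should compare their viability with unirradiated spheroids housed the same way. Wattages from mouse monolayers cannot substitute for this.

The recommendation is to measure killing depth below the first decline in the most sensitive donor's spheroids, staining laser-only spheroids in every run.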